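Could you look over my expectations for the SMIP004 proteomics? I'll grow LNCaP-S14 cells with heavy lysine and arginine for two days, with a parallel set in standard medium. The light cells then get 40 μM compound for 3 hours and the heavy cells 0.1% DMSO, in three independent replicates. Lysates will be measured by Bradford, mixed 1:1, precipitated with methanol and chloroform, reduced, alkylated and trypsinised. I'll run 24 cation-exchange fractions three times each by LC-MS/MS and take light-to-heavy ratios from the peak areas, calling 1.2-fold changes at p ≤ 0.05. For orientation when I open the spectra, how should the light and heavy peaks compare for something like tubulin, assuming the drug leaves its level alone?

Let's follow a cell into the heavy medium. It arrives with entirely light protein, and only what it makes from then on is heavy. Over two days, an LNCaP derivative will manage roughly one or two doublings. Tubulin is long-lived, so much of the original light protein is still there at harvest. Near-complete labelling normally takes five or six doublings.

Now we mix equal amounts of protein. The treated culture supplies only light tubulin, while the control supplies both forms. If we call the labelled fraction f, the light-to-heavy ratio is (2 − f)/f. At 50% labelling we get 3, and at 75% we get about 1.7. Even 90% gives 1.22, which already crosses our threshold. A Bradford or pipetting error of several percent is small by comparison.

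Can we normalise it away? Only partly, because fast-turnover proteins will be almost fully labelled and sit near 1, while stable proteins sit higher. Centring on the median would make stable proteins look increased and short-lived ones look decreased. Replicates would reproduce that pattern, giving convincing p values.

So we should expect tubulin's light peak to be clearly larger than its heavy peak, roughly 1.5 to 3 times, with no drug effect at all. Before treating, we should label for at least five or six doublings in medium with dialysed serum, confirm about 97% incorporation or better in unmixed heavy lysate, and include a label swap. Unchanged tubulin should then give peaks close to 1:1.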